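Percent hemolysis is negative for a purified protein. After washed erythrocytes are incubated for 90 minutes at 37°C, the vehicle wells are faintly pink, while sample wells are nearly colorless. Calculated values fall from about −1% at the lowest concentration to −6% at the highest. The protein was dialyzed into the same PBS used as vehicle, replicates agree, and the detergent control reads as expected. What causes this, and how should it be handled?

Most likely, the protein is protecting the cells from background lysis, which makes vehicle the wrong zero. Washed erythrocytes can lyse in protein-free PBS, and proteins such as albumin reduce this, probably by coating the plastic and protecting membranes. Subtracting the pink vehicle control then gives negative values. The visible color difference and dose dependence fit, and imply that vehicle lysis is about 6% or more, which is high enough to mask weak hemolytic activity.

Repeat with BSA in the same PBS as the negative control, matched to each dose by molarity, and also by mass if the molecular weights differ greatly. Calculate percent hemolysis as 100 × (sample − BSA)/(detergent − BSA). A similar fall in background with BSA points to nonspecific protection. Confirm any small excess over BSA with a dose response and a second inert protein, since your protein may simply protect less well.

Include a time-zero sample. If the BSA wells rise well above it, titrate the BSA, shorten the incubation or use fresher cells. Wash gently at about 500 × g until the supernatant is clear, and resuspend with wide-bore tips. You can also add 0.1% BSA to all wells, including controls, aiming for background below about 2% of the detergent value, measured against a cell-free blank. Because albumin can bind some lytic agents, keep a series without carrier alongside. If the background remains high, check that the PBS is about 280 to 300 mOsm/kg, and try polypropylene plates and another batch of blood.

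The less likely alternative is that the protein removes released hemoglobin by precipitating it, or alters its color. Test this by incubating the top concentration with cell-free lysate diluted to about 5 to 10% lysis, then spinning and reading it against lysate plus vehicle. Equal readings rule that out. If the signal drops, assess lysis by counting the remaining intact cells instead. Running the actual dialysate as an additional vehicle will also reveal any difference between nominally identical buffers.

Report values against BSA with the vehicle background shown separately, and don't set negative values to zero. Provided hemoglobin recovery is normal and the protein reads no higher than low-background BSA wells, the conclusion is that there is no detectable hemolysis up to the highest concentration tested. The effect alone doesn't justify claiming a specific membrane-stabilizing activity.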